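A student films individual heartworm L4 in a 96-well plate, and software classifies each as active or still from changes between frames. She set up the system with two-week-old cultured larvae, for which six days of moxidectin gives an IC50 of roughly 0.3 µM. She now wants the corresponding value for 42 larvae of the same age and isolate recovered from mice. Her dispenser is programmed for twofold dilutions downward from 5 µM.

**1. What will the saved program probably produce, and why?**

Most larvae will probably stay active at every dose. Host-reared L4 can require tens of micromolar moxidectin. Cultured larvae move well despite poor growth and moulting, and their frailty is the likely, though unproven, reason they succumb sooner. Using a camera does not remove that difference.

**2. How should she reprogram the dispenser?**

She should reach 300 to 1,000 times the cultured IC50, as far as the drug stays dissolved in complete medium. Six larvae each could receive matched solvent or a nominal 0.3, 3, 10, 30, 60 or 100 µM. Because the expected gap rests on little evidence, she should film cultured larvae in parallel and measure it herself.

**3. When can she quote an IC50?**

She can do so when the day-six responses fall on both sides of 50%. She fits percentage still = bottom + (top − bottom) × C/(IC50 + C), with C as concentration. A missing upper plateau makes the value approximate, and responses that all stay below 50% give only a lower bound.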